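An antibody assay of culture fluid is meant to count HIV particles through their structural protein. When a drug prevents assembly, however, the signal can climb as particles vanish, probably because cells shed the protein in soluble form. Only a separate measurement of pelleted particles exposes the difference.

Blots for DNA:RNA hybrids have a related weakness. Their antibody also recognizes double-stranded RNA, which can accumulate in mutant bacteria and recede on genetic rescue, exactly as hybrids should. Both assays pool a target with a bystander, and the bystander's share changes between samples.

**Worked case**

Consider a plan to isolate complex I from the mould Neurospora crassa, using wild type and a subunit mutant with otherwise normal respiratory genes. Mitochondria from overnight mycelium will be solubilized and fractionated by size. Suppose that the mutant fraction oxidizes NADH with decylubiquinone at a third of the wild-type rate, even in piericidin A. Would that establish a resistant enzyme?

NADH oxidation is the pooled signal, and the mould's alternative dehydrogenases are possible bystanders. Being insensitive to piericidin, they could imitate resistance as convincingly as RNA imitates hybrids, hiding a complete loss of function.

In the yeast Yarrowia, one such enzyme, NDH2, produces this illusion by co-purifying variably through nickel-affinity and size-exclusion steps. The remedy is deamino-NADH, which it essentially cannot use. Neither carryover nor donor specificity should be assumed in Neurospora. First check that piericidin nearly abolishes deamino-NADH oxidation by solubilized wild-type mitochondria. Then assay the fractions with each donor at 200 µM. Contaminating activity should appear only with NADH, whereas true resistance should keep the inhibited deamino-NADH rate clearly above inhibited wild type. Rates near that baseline should not be normalized to complex I content.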